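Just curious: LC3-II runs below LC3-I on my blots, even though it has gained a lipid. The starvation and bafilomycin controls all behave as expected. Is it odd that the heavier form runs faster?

No, that is normal. LC3-I usually runs at about 16 to 18 kDa and LC3-II at about 14 to 16 kDa. The phosphatidylethanolamine adds less than 1 kDa but makes the protein much more hydrophobic, which is thought to increase SDS binding and speed migration enough to outweigh the extra mass. With your starvation and bafilomycin controls behaving, you can confidently quantify the lower band as LC3-II against a loading control.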